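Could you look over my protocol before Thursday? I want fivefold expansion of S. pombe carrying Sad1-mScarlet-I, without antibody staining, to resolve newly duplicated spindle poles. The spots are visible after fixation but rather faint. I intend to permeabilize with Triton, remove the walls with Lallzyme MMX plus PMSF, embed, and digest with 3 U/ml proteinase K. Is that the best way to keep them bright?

Your PMSF could cost you the expansion. Lallzyme contains a little protease that apparently helps loosen the cell interior when proteinase K is this scarce, so leave it uninhibited or you risk small, warped cells. For brightness, skip Triton before wall removal and cast the gel with 0.05% fresh glutathione. Make sure your 3 U/ml is measured activity, since the label can overstate it. This advice rests on one laboratory's qualitative experience, so confirm on Thursday that both the cells and their nuclei become about five times wider.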